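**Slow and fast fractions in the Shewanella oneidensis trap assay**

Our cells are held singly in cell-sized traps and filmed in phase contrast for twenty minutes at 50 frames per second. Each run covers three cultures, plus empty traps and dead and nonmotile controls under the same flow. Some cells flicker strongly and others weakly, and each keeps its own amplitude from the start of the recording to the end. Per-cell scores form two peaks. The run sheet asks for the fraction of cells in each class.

Whole-recording scores overstate the slow fraction when trapped cells alternate between vigorous motion and long slow spells. Such data need sliding windows to separate time spent slow from cells that remain slow. Here every cell holds one level for twenty minutes, so a single score represents it well. Use the ordinary analysis.

1. Extract the mean intensity inside each trap for every frame. Use equally sized regions, because region size affects both signal and noise.

2. Calculate each cell's score as SD(entire trace)/SD(empty trap). This expresses its motion relative to background fluctuations from the camera and lamp.

3. Score the dead and nonmotile controls identically. Flow and Brownian motion move even passive cells, so their scores can exceed one and must be measured on our own setup.

4. Plot all sample cells in one histogram. Do not remove cells by a nonmotile cutoff, because the controls can overlap the lower peak and filtering would distort its size.

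5. Fit two Gaussians and overlay them on the histogram. Check that they follow both peaks, since the weights are only meaningful if the fit is reasonable.

6. Enter the lower component's weight as the slow fraction and the upper component's weight as the fast fraction. With steady cells, these weights estimate proportions of cells directly. If individual labels are needed, divide the scores where the weighted curves cross.

7. Note how many slow cells are indistinguishable from nonmotile controls, because a low score alone does not demonstrate active swimming.

8. Obtain confidence intervals by resampling cultures, then cells within them, and refitting. Cells from one culture share a history, so resampling cells alone can understate uncertainty.

9. Record the observation time and trap geometry with the result. The score describes motion under confinement, and any statement about free-swimming speed requires tracking unconfined cells.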